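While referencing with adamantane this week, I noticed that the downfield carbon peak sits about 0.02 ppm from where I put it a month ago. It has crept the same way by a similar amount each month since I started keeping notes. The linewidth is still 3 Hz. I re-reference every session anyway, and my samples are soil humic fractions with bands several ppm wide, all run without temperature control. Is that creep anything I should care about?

No, that creep is harmless. A steady shift in one direction is what you expect from the slow drift of a superconducting magnet, which shows up because solid-state spectra are normally run without a lock. Your 0.02 ppm a month is well within normal specifications.

Re-referencing each session already removes it, and even an overnight run accumulates less than 0.001 ppm, which is invisible in bands several ppm wide. The unchanged 3 Hz linewidth shows that your shims are holding, and ordinary room temperature changes won't matter for these samples either.

Keep setting the downfield peak to the same value (38.48 ppm on the TMS scale) and carry on. Your notes make a useful baseline, and I would only mention the drift to the facility manager if it suddenly became many times faster.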